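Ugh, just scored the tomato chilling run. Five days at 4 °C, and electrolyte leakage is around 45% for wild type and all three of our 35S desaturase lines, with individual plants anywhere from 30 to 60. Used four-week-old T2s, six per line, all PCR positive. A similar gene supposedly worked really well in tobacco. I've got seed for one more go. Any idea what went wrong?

My best bet is that assay noise is hiding any modest effect, given that spread and only six plants per line.

1. Tighten the assay. Use 12 or more randomised plants per line, equal discs from the same leaf position, a rinse before soaking, and normalisation to boiled totals. Include unchilled controls, which should leak around 10 to 20%.
2. The transgene may be silent, since PCR only shows presence. Even 35S-driven transcripts can sometimes fall under stress, so check existing plants by RT-qPCR both warm and during chilling, using cold-stable reference genes. Keep the lines that express best in the cold.
3. The lipids may be unchanged, which leaf fatty acid GC will reveal.

Check expression and lipids before sowing, and pilot three, five and seven days on wild type. Add Fv/Fm and recovery scoring to the final run. If lipids shift and expression holds in the cold without protection, the tobacco result may simply not transfer.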